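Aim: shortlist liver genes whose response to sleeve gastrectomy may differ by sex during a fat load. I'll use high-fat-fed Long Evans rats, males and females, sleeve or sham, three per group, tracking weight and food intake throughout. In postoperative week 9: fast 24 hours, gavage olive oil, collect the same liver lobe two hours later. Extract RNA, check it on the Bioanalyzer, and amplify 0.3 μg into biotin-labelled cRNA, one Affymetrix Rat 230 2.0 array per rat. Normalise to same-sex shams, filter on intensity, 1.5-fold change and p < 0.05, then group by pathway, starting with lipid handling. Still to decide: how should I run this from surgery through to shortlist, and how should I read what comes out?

Same-sex shams remove the large baseline sex differences in rat liver, and all groups share the fast, oil and amplification. What most needs sizing up is having three rats per group. If variation between rats is roughly 0.3 log2 units, the sexes' responses must differ by about 1.7-fold to reach p < 0.05. With perhaps 15,000 expressed probe sets, roughly 750 could also pass that p threshold by chance, although the fold filter will remove many. I'll miss modest effects and include false leads, which is tolerable for a shortlist. However, a gene with identical responses could easily pass in one sex and miss in the other, so I must compare the responses directly.

I'll randomise to surgery within sex, matched for weight, with identical postoperative care. I'll stagger gavages to keep each collection at two hours, and balance groups across time of day, extraction and array batches. After RNA and array quality checks, I'll normalise all twelve arrays together, filter on intensity, and fit sex, surgery and their interaction with moderated variances. The 1.5-fold and p < 0.05 cut-offs will apply to the difference between the male and female sleeve-versus-sham responses, with false discovery rates reported alongside.

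I'll then group by pathway, favouring large, consistent changes shared by several lipid-handling genes. The output is a ranked list of candidates for sex-dependent responses to surgery under a fat load, including responses mediated by weight loss or intake, to confirm by qPCR in new animals.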